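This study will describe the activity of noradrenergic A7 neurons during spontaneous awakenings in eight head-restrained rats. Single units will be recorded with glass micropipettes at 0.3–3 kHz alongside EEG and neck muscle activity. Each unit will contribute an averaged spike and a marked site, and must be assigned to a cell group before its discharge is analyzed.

Classification will use relative trough delay, because absolute widths overlap across groups and a notch requirement would exclude likely noradrenergic cells. On upward-oriented averages, we will measure the intervals from onset to the post-peak baseline crossing (D2) and to the succeeding trough (D3).

Units with D3/D2 greater than approximately 1.7 will be candidates, and will count as putative noradrenergic if located among tyrosine hydroxylase-positive neurons. Because evidence for this value is slight, an analyst blind to sleep-wake firing will relocate it to the observed histogram gap. Absent a gap, no division will be imposed.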